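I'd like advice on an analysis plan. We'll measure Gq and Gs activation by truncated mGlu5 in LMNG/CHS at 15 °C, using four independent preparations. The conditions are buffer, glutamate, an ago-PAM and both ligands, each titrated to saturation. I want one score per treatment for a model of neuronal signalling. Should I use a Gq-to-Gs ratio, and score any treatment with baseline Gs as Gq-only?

Most reviewers would first ask whether a flat response reflects too little ligand, but your titrations cover that.

What concerns me is that a zero from a few purified parts will become a zero in a model of the whole cell. Components discarded during purification can supply contacts or favour the shapes that an interaction needs, so real partners get scored as nonpartners. Trimers of the scaffold protein gephyrin, for example, form no stable complex with collybistin in buffer, but do with brain lipids, probably because a necessary self-contact then becomes possible.

You have discarded the bilayer, and the endangered measurement is your denominator. If Gs activation drops out, the ratio soars, and your model loses a pathway. All four preparations could agree, since all sit in micelles.

In LMNG/CHS, mGlu5 can lose Gs activation when glutamate and an ago-PAM are combined, although Gq responds and the ago-PAM alone activates Gs. Lipid can bring it back. The evidence is narrow and the mechanism unsettled, but the comparison belongs before any scoring.

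Divide each preparation, moving half into 12% bicelles of DMPC:CHAPSO at 2.8:1, and run all four conditions in both halves. Apply Dunnett's test against the buffer control within each environment, and report Gq and Gs separately. Reserve "Gq-only" for a treatment whose Gs response is also missing in lipid and in cAMP assays of cells expressing full-length receptor.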